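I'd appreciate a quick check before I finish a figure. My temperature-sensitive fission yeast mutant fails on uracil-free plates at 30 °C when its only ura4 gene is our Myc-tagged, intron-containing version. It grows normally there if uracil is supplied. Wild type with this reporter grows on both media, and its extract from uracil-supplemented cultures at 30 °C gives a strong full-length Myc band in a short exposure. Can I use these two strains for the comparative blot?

Reusing the plate reporter is the standard choice, and it falls short when wild type makes enough protein to grow but too little to detect. Your wild type already gives a strong band under the intended conditions, so go ahead with these strains. Grow three cultures of each with uracil at 30 °C, load equal protein, and include a wild-type dilution series. Quantify unsaturated full-length bands against a total protein stain. A consistent decrease in the mutant supports your plate result, and you need no additional constructs.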